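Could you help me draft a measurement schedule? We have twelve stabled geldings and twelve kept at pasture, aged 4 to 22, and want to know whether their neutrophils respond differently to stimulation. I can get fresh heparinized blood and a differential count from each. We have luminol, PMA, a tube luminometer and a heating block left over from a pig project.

Horse whole blood stimulated with about 0.9 µM PMA at 37.5 °C glows most brightly after roughly 50–60 minutes, compared with 10–15 minutes reported for pigs. A half-hour schedule inherited from your earlier project would therefore miss the peak and could make a difference in speed look like a difference in strength.

1. Within 30 minutes of bleeding, mix 10 µl of blood with 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA. Substitute buffer for PMA in a second tube.
2. Incubate in darkness at 37.5 °C and measure at 5-minute intervals for 90 minutes or longer. This step matters most.
3. Begin with a few geldings, as the expected timing is only a starting estimate for healthy animals. Add time unless each trace clearly passes its maximum and declines.
4. Express the light per neutrophil, since more cells give more light.
5. Commit beforehand to a mixed model of housing, time and their interaction, with a random horse intercept and autoregressive errors. Use AIC to decide whether to include age, which may raise output per cell.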